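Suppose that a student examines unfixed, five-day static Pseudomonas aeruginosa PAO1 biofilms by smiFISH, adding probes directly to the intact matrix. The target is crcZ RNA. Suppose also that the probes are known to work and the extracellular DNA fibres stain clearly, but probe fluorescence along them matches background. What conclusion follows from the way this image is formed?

A fibre lights up when a target is present and probes can bind it. A blank therefore misleads if another preparation would reveal signal. That happens with lasB in mature static PAO1 biofilms, whose fibres label only after partial digestion with DNase I, using 0.05–0.1 mg/mL for 30 minutes at 37°C.

Here the target is crcZ, which gives no fibre signal after digestion either. It may simply be absent there, but whatever the cause, adding enzyme would leave the reading unchanged. The student should report no detectable crcZ on the fibres.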